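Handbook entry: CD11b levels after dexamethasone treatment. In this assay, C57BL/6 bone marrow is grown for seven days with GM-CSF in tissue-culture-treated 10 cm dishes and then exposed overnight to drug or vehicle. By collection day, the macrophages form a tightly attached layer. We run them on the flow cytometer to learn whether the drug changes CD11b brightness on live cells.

1. Rinse with calcium- and magnesium-free PBS, because these ions support attachment.
2. Apply 4 mL of room-temperature Accutase for ten minutes on the bench, which largely spares CD11b.
3. Stop on time and never warm the dish. Longer, warmer digestion lowers CD11b staining, possibly unequally between treatments.
4. Transfer released cells into cold medium with 10% serum to slow digestion.
5. Gently scrape the many remaining cells into cold PBS and pool, so that the stickiest cells are represented.
6. Check your antibody against dishes scraped after 15 minutes in EDTA on ice, because the evidence for these timings is limited.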